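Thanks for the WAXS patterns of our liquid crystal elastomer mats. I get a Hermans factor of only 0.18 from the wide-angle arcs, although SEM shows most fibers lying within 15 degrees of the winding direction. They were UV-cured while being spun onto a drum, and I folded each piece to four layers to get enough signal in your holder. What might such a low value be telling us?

Most likely, your fibers are well aligned but the mesogens inside them are not. A spread of 15 degrees would lower the Hermans factor by only about 10%, so the value within the fibers would still be around 0.2. They probably relaxed before the network formed, or cured while solvent still kept them isotropic.

Rule out the folding first, though. A fold exactly along or across the fibers preserves their axis, but one skewed by 15 degrees offsets the layers by 30. Run a single layer for longer, or stack cut pieces with their winding directions matched. If the value rises substantially, mounting was responsible.

The analysis can also read low, because air scatter and the amorphous halo add intensity at every angle. Subtract an empty holder pattern and compare with a stretched, cured film processed identically. Narrow arcs on a high baseline suggest an aligned fraction amid disordered material. Check both mat faces by SEM too, since alignment can change as the mat thickens.

If a single layer still gives about 0.2, try curing faster to trap the alignment from spinning. For acrylate oligomers with Tg below room temperature, cured in air, warming the drum to about 50 °C may help, probably because curing speeds up more than relaxation. Stay below the uncured clearing point and compare with an unheated run.

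Failing that, reduce the UV during spinning to just enough to preserve the fibers, stretch the mat by 50% or so, and finish curing under tension. Sharper arcs and greater contraction on heating would confirm that molecular alignment was what you lacked.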